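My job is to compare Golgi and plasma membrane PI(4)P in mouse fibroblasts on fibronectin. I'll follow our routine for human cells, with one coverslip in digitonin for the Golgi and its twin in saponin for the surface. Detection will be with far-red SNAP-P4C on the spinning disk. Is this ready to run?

The change of species shouldn't affect recognition, because the lipid's headgroup is identical in mice and humans. What gives me pause is that the routine predates the detection reagent. A workaround records what one tool couldn't do, and its successor may have no such difficulty.

The twin coverslips exist because antibodies largely miss one pool in each detergent. Copying that arrangement would leave me with two population averages, and hide how the balance varies between cells.

In HeLa cells, recombinant P4C shows the surface, Golgi and endosomes in one preparation. Nobody knows why it differs, so in fibroblasts I can only suspect the same. I'll pilot the complete recipe: warm 4% paraformaldehyde with 0.2% glutaraldehyde, a quench, then 500 nM probe in 0.5% saponin and 5% BSA for an hour on ice, cold washes and post-fixation. I'll image cells weakly expressing GFP-P4C live and again after staining. If all three pools survive and match their markers, I'll drop the digitonin coverslip.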